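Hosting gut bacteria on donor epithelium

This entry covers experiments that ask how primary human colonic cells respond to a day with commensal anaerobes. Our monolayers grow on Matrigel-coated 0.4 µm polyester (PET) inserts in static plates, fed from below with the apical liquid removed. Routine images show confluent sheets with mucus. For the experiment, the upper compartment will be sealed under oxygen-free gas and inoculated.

Health in air does not predict survival without apical oxygen. Standard inserts develop damaged patches, and bacteria can then kill or detach most cells.

1. Use 8 µm PET with a dried collagen I film, because large pores alone prevent confluence.
2. To anchor the film, plasma-treat the membrane for 5 minutes, apply 5% aqueous 3-aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry.
3. On silicone, gel 200 µL of neutralized 1 mg/mL collagen in a 12 mm mold (37 °C, 30 minutes). Unmold and dry at 40 °C for at least 5 hours to form the film, then rinse three times with water.
4. Tape it to an oxygen-impermeable insert, disinfect with 70% ethanol, dry, rinse with PBS, and coat with 1% Matrigel for attachment.
5. Establish the sheet with six days submerged and four in air before sealing.
6. Evidence is limited, so pilot each donor through the full exposure beside standard inserts. Image whole membranes, since death stains miss detached cells.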